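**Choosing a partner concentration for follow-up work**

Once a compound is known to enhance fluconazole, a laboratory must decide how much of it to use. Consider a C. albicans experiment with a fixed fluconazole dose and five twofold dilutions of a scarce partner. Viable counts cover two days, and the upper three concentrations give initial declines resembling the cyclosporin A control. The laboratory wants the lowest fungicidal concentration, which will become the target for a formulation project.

The target should rest on viable counts at 72 h. Concentrations that kill equally quickly may differ in whether survivors recover, so the lowest one that matches cyclosporin could be too weak. Cyclosporin combinations can themselves regrow by day three, which makes them a poor standard for lasting effect.

Set up each concentration in replicate near 10⁵ CFU/ml, together with untreated and single-drug cultures. At 0, 24, 48 and 72 h, plate washed samples on drug-free agar. Include apparently cleared cultures, and use both serial dilutions and 100 µl undiluted.

Calculate net kill as log₁₀(initial CFU) − log₁₀(72 h CFU). Select the lowest concentration that reliably gives three logs, meaning about 100 CFU/ml or fewer, without a rise from its minimum beyond replicate variation. Extend the incubation if continuing changes could alter that choice.

Because little is known about how regrowth varies with dose, confirm the choice in a 72 h dose matrix, spotting 2 µl from each resuspended well onto drug-free agar for 24–48 h. The resulting target applies to culture and does not establish an effective dose in animals.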